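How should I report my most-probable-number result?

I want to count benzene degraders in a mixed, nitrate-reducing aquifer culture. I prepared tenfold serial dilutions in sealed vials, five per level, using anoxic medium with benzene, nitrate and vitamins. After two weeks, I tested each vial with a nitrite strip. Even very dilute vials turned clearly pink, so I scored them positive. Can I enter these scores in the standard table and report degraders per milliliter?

That figure would count nitrate reducers and could greatly overstate benzene degraders. In highly diluted vials, other members can produce substantial nitrite before any benzene is touched, apparently by using vitamins. Benzene consumption tends to come later, as nitrite accumulation slows. Incubate for several more weeks, measure benzene by gas chromatography, and score vials positive only for loss beyond uninoculated controls. Enter those scores in the table. The vitamin explanation is unproven, so include benzene-free and vitamin-free series. Equally pink strips without benzene indicate other donors.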